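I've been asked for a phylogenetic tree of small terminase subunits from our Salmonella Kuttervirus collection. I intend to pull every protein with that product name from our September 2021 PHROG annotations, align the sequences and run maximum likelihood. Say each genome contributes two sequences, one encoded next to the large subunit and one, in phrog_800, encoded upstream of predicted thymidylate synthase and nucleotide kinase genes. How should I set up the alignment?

I have to settle what belongs in it first. Selecting by name would probably mix unrelated proteins, making the deepest split meaningless. This role is normally filled once, and seeing the extra label in every genome confirms nothing, since all members inherit their family's name. I'll search the phrog_800 profiles against pdb70 and review the flanking genes. If a deoxynucleoside kinase match spans most of the protein, agreeing with those neighbors, I'll rename it as a putative deoxynucleoside kinase, saving the old label. Then I'll align only the copies beside the large subunit.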